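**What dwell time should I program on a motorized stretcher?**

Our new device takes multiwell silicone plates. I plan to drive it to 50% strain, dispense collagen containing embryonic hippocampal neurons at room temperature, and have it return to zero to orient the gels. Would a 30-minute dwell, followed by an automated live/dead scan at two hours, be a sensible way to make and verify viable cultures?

Program about five minutes, so that the plate returns once short fibrils have formed in still partly liquid collagen. That orients the gel and keeps neurons alive. In stretched silicone moulds, your proposed dwell leaves few of these neurons by day 3, despite a reassuring two-hour stain. Don't count on a smooth motor to save them, because it is unknown whether the return or the waiting is responsible. Verify your device with day 3 live/dead and metabolic readings against unstretched wells held for only five minutes, and go with the short dwell.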